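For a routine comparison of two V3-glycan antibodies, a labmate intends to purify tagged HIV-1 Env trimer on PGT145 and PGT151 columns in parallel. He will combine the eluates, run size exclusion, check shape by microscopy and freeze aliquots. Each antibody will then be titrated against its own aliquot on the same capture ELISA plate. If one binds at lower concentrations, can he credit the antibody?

Each titration curve reflects both the antibody and the trimer population in the wells. Had each antibody been tested on a different column's product, purification could have shifted binding, even far from the column's epitope. His eluates are combined before aliquoting, however, so both antibodies meet the same lot and can be compared directly.

He should load equal amounts, run replicate dilutions, subtract blanks and fit the curves as usual. If the difference is reproducible, he should conclude that one antibody binds this preparation better.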